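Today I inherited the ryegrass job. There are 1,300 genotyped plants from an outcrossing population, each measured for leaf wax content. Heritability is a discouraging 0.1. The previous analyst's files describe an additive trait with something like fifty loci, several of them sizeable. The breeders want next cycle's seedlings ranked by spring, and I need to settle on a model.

Nearly anyone would run GBLUP and stop, reasoning that a flexible learner would only chase noise here. But the figure I should attend to is fifty loci. GBLUP starts every marker with the same variance, so sparsity buys it almost nothing. A random forest can keep splitting near the sizeable loci. With so few loci, my limited sample and poor heritability should improve its chances against GBLUP.

I only have simulation evidence from livestock for that, so I will simulate our own population at 50, 100 and 5,000 loci. I expect the forest to sink along that series and GBLUP to stay level. One replicate goes to tuning, and twenty more go to both models. For each, I will correlate seedling predictions with true breeding values, then summarise the within-replicate differences with a mean and standard error.

I must not panic if the forest predicts seedlings better than training plants. It fits the training noise, and retraining on true breeding values should reverse the pattern.

Before recommending it, I will recheck how much variance our top regions explain. If fifty is a serious undercount, I will keep GBLUP.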